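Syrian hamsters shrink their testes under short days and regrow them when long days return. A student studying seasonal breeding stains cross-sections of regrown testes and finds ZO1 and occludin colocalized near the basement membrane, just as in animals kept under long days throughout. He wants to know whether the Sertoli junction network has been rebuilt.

**Does this staining demonstrate rebuilding?**

No. Viewed edge-on, isolated junction fragments and a complete mesh can both produce colocalized basal spots.

**What should he examine instead?**

He should stain intact tubules for ZO1 and view their surfaces in confocal stack projections, excluding the far wall. Continuous cell outlines across several regions per animal would support rebuilding.

**How can he trust any gaps he sees?**

Long-day controls processed alongside must show connected outlines, particularly because conditions established for mice may not suit hamsters. Broken control networks suggest handling or staining problems.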